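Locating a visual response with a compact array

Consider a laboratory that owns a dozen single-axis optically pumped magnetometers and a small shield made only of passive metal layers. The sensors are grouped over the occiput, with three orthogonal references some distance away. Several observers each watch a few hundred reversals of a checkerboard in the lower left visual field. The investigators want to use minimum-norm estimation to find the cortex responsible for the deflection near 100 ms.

A response is detectable according to its size relative to noise. Homogeneous field correction illustrates this well: it may halve the deflection, yet improve localisation by removing proportionally more of the interference that reference regression misses.

After filtering, rejecting bad channels and regressing the references, collect the n unit sensor orientations as rows of N. Apply the projector M = I − N pinv(N) to both measurements and lead field. Then epoch, estimate covariances and solve at rank n − 3.

Process the same channels and trials without the projector as well. For each version, evaluate |peak mean − baseline mean| / baseline standard deviation in sensor and source space. The correction earns its place if this ratio increases across observers and the maximum lies in right occipital cortex, where the lead-field norm must also be adequate.

The benefit has not been widely established, so make this comparison with your own inverse method. Beamformers may gain nothing, and correction can be harmful when interference is slight or nearly parallel sensors cover a single field lobe.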